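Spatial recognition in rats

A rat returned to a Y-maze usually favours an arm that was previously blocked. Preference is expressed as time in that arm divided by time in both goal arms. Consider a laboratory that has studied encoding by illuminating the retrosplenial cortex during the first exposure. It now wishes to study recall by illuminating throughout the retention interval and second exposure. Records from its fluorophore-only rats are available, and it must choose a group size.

Most investigators would start with the archived control mean, reasoning that rats without opsin cannot respond to light. However, they can see it. In mice, illumination spanning the delay and test can erase control preference even when illumination during sampling does not. Distraction is suspected, but the evidence is sparse and may not extend to rats.

Provisionally assume 50–55%, where 50% is chance. Shield the implant and habituate animals to the flashes elsewhere, without assuming that this solves the problem. Then pilot separate groups of tethered, opsin-free rats under darkness from the laser, the old timing, and the new timing.

Continue only if the new timing leaves clear preference, and use its mean and SD. For 80% power at two-sided 5% significance, each group needs about 16 × SD²/D² rats, where D is the control margin above 50 multiplied by the fraction stimulation should remove. A margin one third as large requires nine times as many animals.

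If no margin remains, consider rewarded alternation, which measures a somewhat different process. Two groups performing at chance reveal nothing about recall.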